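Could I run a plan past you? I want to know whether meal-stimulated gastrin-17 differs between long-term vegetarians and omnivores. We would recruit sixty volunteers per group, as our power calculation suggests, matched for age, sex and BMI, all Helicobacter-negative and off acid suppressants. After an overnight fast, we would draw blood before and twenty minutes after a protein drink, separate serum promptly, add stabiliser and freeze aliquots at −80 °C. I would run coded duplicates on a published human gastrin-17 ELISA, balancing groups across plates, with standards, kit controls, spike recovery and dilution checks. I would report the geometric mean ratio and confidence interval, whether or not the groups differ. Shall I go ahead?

Let's start with what could shift gastrin-17 independently of diet. Helicobacter infection and acid suppression are the main candidates, and both are excluded. Autoimmune gastritis could produce an occasional high value, but it should be uncommon, the groups are matched for age and sex, and working on the log scale limits its influence.

Then we have the stimulus. Protein is an appropriate trigger for antral G cells, and twenty minutes falls around the expected early response. One stimulated sample cannot describe the whole curve, but it does support a comparison at a defined time, with the fasting sample showing whether the groups started apart. Habitual diet might alter the response to the same drink, but that is part of what we want to measure.

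The peptide itself deserves attention because gastrin-17 can degrade in serum. Prompt separation, stabiliser and aliquots at −80 °C address that. We might also wonder about recognition of gastrin-34 or cholecystokinin, which share its C-terminal sequence. However, we are using a published assay intended for human gastrin-17, in the species it was designed for, and nothing here suggests unusual cross-reactivity. Spike recovery and dilution checks should reveal important interference from serum or stabiliser, while balanced plates keep assay drift from becoming a group difference.

Some fasting values may lie near the quantification limit, which would make individual fold rises noisy. Our main comparison is between stimulated concentrations, which should be higher, so that concern carries little weight. A geometric mean ratio suits a skewed hormone distribution, and its interval will show how large an association with diet remains plausible even if the groups look similar.

I am fairly confident that the risk of a misleading comparison is low, and none of these concerns warrants a change. Go ahead as planned.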